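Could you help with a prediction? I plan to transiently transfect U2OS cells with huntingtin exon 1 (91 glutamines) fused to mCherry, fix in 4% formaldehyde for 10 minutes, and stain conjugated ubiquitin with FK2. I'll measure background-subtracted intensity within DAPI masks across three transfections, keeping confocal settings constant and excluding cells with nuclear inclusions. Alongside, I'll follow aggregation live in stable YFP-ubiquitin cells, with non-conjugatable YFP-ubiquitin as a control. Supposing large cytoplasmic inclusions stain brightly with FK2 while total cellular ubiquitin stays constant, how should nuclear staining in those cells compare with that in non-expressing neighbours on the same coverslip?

I'll start with what FK2 sees, which is conjugated ubiquitin rather than the free protein. Much of the nuclear signal comes from monoubiquitinated histones, whose ubiquitin turns over and exchanges with a small free pool shared with the cytoplasm. If a large inclusion holds a substantial share of a fixed total, the rest of the cell must have less, and histone conjugates are among the first to shrink when free ubiquitin runs short.

What else differs between these cells and their neighbours? They carry mCherry, so I wonder whether the tag could be drawing in the ubiquitin. To explain the result, it would have to tie up a comparable amount without polyglutamine aggregation. But mCherry is monomeric and largely diffuse, whereas expanded huntingtin forms ubiquitin-positive inclusions without any fluorescent tag. It may alter the kinetics or supply some lysines, but it is unlikely to drive the effect. Cells with diffuse fusion protein on the same coverslip give me a useful comparison for tag expression and transfection.

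Would the measurement errors really cancel? Fixation, permeabilisation and antibody exposure are shared, but only one group has a bright object beside the nucleus. Its light could spill into the DAPI mask, and ordinary background subtraction would not remove that. To hide depletion, though, it would have to replace signal lost across the whole nuclear section, while confocal spill should affect mainly a narrow edge. I would use mean intensity in a mid-nuclear plane and keep the mask clear of the inclusion.

I expect nuclear FK2 staining to be lower in cells with large cytoplasmic inclusions than in their non-expressing neighbours, with a greater drop where inclusions hold more ubiquitin. The facts given don't fix the percentage. In the live experiment, nuclear YFP-ubiquitin should fall as inclusions accumulate it, while the non-conjugatable version should show little redistribution.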